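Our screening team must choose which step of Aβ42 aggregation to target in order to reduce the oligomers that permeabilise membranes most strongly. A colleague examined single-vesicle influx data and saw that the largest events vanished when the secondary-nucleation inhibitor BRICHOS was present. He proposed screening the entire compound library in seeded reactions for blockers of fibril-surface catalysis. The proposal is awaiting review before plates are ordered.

This screen could select compounds against the wrong step. BRICHOS can neutralise strongly permeabilising oligomers after they form, so their disappearance does not show that fibrils made them. If they are primary, pure surface blockers will leave them behind. Before ordering, count large and small events separately across the reaction, repeat with about 2% seeds, and test an unrelated secondary-nucleation inhibitor. If large events arise before fibrils, become scarce with seeds and withstand that inhibitor, screen against primary formation or for direct neutralisation instead.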